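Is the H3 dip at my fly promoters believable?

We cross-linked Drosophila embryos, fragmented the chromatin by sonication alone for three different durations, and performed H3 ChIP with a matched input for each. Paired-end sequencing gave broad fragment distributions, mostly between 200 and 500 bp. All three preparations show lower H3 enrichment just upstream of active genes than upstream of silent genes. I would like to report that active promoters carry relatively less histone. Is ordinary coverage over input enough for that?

Best answer: Divide each ChIP track by its matched input, using all properly paired fragments and scaling both libraries to counts per million first. That correction matters most, because open and compact chromatin shear and solubilize differently. Then average log2(ChIP/input) around the start sites of active and silent genes, and check that the difference holds across replicates and shearing times.

A promoter dip needs different handling in histone-ChIP MNase titrations. There, even the lightest digest cuts fragile nucleosomes to under about 140 bp, so nucleosome-sized and all-size profiles miss them. You would normalize that digest's short fragments to their own total and look for a peak that fades with more enzyme.

You used sonication alone, so no nuclease has selectively cut those particles into a separate short class. Splitting your reads at 140 bp would only isolate the tail of the shearing distribution. Your ordinary analysis supports lower relative H3 enrichment at active promoters, at a resolution of a few hundred base pairs. It does not give absolute occupancy.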